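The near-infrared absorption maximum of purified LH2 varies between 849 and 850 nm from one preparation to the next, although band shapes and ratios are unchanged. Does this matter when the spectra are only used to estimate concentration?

No, a 1 nm difference doesn't matter for estimating concentration. It is within normal variation between preparations and instruments, and the B850 band is broad enough that reading 1 nm off the peak changes the absorbance by only about 1% or less. The uncertainty in the extinction coefficient is larger than that.

Read each preparation at its own maximum, subtract the baseline at around 950 nm, and use the same extinction coefficient throughout, ideally with the peak absorbance between 0.2 and 1. Just check whether your coefficient is quoted per BChl, per αβ unit or per complete ring, since confusing those gives a severalfold error or worse.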